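Short steps and a wide stance look like weakness in a mouse with spinal compression. However, the group that walks worse can have better motor capacity, probably because greater pain makes it move guardedly.

Healthy looks can also deceive plant breeders. Among Arabidopsis families infected with Verticillium, the least stunted can be the most colonised, probably because fast development goes with both. In each case, an unscored trait appears to tilt the ranking.

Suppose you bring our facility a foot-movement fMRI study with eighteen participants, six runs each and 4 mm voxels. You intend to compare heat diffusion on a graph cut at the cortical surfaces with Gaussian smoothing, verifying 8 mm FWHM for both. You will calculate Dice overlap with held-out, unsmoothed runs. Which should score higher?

Expect diffusion to lead wherever Dice penalises smoothing. Your unscored trait, like pain or development speed, is how little each method averages. Verifying FWHM does not equalise it. Ideally, this kernel pools about 27 voxels in a volume but nine in a sheet one voxel thick, so the lead need not reflect anatomy.

Fortunately, you can set this trait directly. Run repeated unit-variance white noise through each participant's pipeline, including resampling, and calculate N = 1/output variance. Add a narrower Gaussian matching diffusion's median gray matter N, and check real residual variance. Include no smoothing, then plot Dice against N across several widths. We recommend claiming an anatomical benefit only where diffusion lies above the Gaussian curve.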